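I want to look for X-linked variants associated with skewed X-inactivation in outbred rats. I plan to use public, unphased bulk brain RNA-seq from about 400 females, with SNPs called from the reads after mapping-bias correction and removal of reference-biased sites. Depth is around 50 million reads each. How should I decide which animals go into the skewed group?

Best answer: Most people would warn you about reads favouring the reference allele, but your preprocessing covers that. Think instead about what happens when an indirect measure defines your groups. Anything else that increases the measure also recruits members to the top group. Neuroscientists meet this when ranking brain waves by speed on a coarse grid: waves with more fine structure can move up the ranking, probably through averaging, even though the analysis is identical for all.

You will be sorting on X allelic ratios, and a few public rat samples have unequal allele counts on autosomes as well. Contamination, pooling or chimerism might explain it, but that is unsettled. These animals would enter your skewed group without needing any skew, and could dilute a real association.

A sharp estimate that holds across the X is therefore insufficient for membership. Keep the deepest SNP per gene, with ten reads per allele, mask pseudoautosomal and escape regions, and fit the folded fractions from at least ten SNPs. Then repeat everything, with unchanged thresholds, on the two autosomes most similar in size to the X. Check that their usual range is 0.50–0.60. Remove a rat from both groups if either autosome gives 0.60 or higher, and only then classify the rest by their X estimates.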